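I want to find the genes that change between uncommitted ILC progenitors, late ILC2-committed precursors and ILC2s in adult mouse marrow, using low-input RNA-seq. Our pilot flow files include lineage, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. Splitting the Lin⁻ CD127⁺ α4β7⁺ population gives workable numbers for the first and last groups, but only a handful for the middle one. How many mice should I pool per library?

**Best answer:** Counts like these come from cells that change their surface markers as they develop, so a parent gate determines which stages you see. Uncommitted progenitors are α4β7-high, but the integrin falls as IL17RB rises and remains low while PD-1 is lost. Your middle group is therefore only the brightest edge of the late precursors. Pooling mice would give you more of that edge, whose transcripts may not represent the stage.

Reanalyse the pilot first. Take live Lin⁻ CD127⁺ CD135⁻ singlets at all α4β7 levels, then ST2⁻ IL18Rα⁺ cells, then PD-1⁻ IL17RB⁺ cells. IL18Rα belongs in the definition because it is retained through commitment and lost only after ST2 comes on. Exclude ILC2s by ST2, since roughly one in twenty lacks CD25 and could contaminate your libraries.

Now divide the cells needed per library by the cells you can actually recover per mouse with these gates, and round up. Support for the stage order is still limited, so confirm that the sorted fraction yields mainly ILC2s in culture before sequencing.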